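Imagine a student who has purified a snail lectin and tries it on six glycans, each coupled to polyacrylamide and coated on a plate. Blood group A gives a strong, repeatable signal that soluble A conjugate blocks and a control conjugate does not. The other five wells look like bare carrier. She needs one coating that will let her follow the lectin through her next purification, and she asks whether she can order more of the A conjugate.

Yes, she can. When would one carrier be too few? It would be if she meant to report that the lectin doesn't recognize those other five, because a glycan can fail on polyacrylamide yet bind on albumin. Then she would need both carriers, a run at 4°C and natural material. But she needs just one working coating, and she has a specific, repeatable hit. A missed ligand would change nothing about tracking her fractions. She should order the same conjugate, keep her conditions and blank, and start the purification.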